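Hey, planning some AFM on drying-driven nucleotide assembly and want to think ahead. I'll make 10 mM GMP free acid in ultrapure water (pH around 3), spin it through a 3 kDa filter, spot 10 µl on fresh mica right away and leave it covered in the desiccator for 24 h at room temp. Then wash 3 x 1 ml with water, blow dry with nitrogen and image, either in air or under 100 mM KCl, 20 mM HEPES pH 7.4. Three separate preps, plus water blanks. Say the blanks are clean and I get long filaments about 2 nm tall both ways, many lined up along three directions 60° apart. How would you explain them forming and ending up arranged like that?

I start with guanine's habit of hydrogen bonding into flat quartets that stack. The resulting four-stranded columns typically stand about 2 nm tall in AFM, which fits.

Could they already be in the solution and simply stick? For that, long filaments would have to pass a 3 kDa filter, which excludes anything much beyond eight nucleotides, or regrow before spotting. Acid favours GMP assembly, but at 10 mM, without added salt and with immediate spotting, I'd expect mostly monomers and small clusters. Drying raises the concentration enormously, making it much the likelier source.

I also wonder about salt or scanning artefacts, but filaments seen in air can't come from the imaging buffer, the blanks are clean, and scanning wouldn't produce three directions 60° apart.

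So I'd explain them as G-quartet stacks formed during drying. Low pH reduces phosphate repulsion, while potassium from the mica can stabilise the stacks. They nucleate or settle along the three equivalent directions of mica's pseudo-hexagonal lattice, where contact is most favourable, and lengthen as GMP adds to their ends. Washing removes the excess and leaves columns held by many surface contacts, which the KCl buffer further stabilises. None of this requires covalent polymerisation.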